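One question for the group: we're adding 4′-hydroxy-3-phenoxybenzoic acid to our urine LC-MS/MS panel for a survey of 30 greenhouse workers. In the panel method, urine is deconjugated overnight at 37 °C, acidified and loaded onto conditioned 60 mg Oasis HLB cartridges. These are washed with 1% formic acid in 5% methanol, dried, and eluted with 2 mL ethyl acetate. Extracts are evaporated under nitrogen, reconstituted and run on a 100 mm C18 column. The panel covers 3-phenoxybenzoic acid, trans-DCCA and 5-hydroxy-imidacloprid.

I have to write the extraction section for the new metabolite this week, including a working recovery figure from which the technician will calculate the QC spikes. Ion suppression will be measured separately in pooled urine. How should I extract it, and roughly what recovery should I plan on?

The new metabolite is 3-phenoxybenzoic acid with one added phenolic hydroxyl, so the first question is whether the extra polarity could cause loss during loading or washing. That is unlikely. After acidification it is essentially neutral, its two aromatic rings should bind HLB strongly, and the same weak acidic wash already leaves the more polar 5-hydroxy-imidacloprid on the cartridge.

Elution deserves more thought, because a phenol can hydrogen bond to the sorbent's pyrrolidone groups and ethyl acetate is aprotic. Borrowing the parent acid's recovery would amount to assuming that the one group distinguishing the two molecules has no effect. If that failed, the QC spikes would be wrong and low exposures could go undetected, so the figure has to belong to this compound on this sorbent with this eluent.

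No chemical argument yields that number. It has been found experimentally that recovery under these HLB conditions is only around a tenth, while Bond Elut Plexa gives close to full recovery. The ranking reverses for 5-hydroxy-imidacloprid. Whether pyrrolidone binding explains the loss remains unsettled, and the values are rough guides with little replication behind them.

The extraction section should split each deconjugated, acidified sample, keeping HLB for the current panel and loading the second portion on conditioned 30 mg Plexa for the new metabolite. That cartridge is washed with 1 mL of 1% formic acid in 5% methanol, dried and eluted with 1 mL ethyl acetate. Write in a provisional recovery of 100%, noting that the unchanged method would give about 10%. Release the figure to the technician once both cartridges have been compared using pooled urine spiked before and after extraction, three aliquots each.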